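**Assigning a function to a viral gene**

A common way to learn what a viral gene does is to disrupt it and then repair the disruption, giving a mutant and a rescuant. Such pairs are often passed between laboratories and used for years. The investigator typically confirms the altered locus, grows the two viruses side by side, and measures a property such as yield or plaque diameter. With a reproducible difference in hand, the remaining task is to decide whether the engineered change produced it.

That decision requires whole-genome sequences of the stocks actually assayed. A rescuant is a useful control only insofar as it shares the mutant's background, and neither its label nor its target allele establishes this. Variants accumulate during propagation and become fixed during plaque purification, and stocks are sometimes mislabelled. Supposed partners may be a dozen or more protein-altering mutations apart. Such differences can create, exaggerate or conceal a phenotype, and replication merely measures them again.

Begin by sequencing both working stocks and, where it survives, their parent, avoiding unnecessary passage. Map the reads against a single reference. Check the boundaries of the edit, and catalogue substitutions, indels, large deletions and sequence from other sources. List any regions, such as tandem repeats, that the reads cannot resolve. Annotate the coding consequence of each variant and calculate its frequency:

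frequency = reads supporting the variant / all reads covering the site

An intermediate frequency points to a mixed population.

The decisive comparison is between the stocks themselves. Outside the repaired region, essentially every variant near fixation in the mutant should appear in the rescuant. Numerous variants exclusive to each call the pedigree into question. Changes common to both cannot account for a difference on their own, whereas those confined to one remain candidate causes.

When the edit is the sole difference, the phenotype may be assigned to it, although it may act through a neighbouring or overlapping gene. A sequenced, matching parent serves equally well as the control. When other differences exist, reconstruct the pair from one clone and sequence again. Alternatively, establish that independent mutants show the phenotype and several strains with an intact locus lack it. Meanwhile, report the size of the difference and state that verification covered only the target, leaving other mutations possible.

The prevalence of mismatched pairs is uncertain, and many background changes have no measurable effect. A mismatch therefore lowers confidence in an attribution without overturning it.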